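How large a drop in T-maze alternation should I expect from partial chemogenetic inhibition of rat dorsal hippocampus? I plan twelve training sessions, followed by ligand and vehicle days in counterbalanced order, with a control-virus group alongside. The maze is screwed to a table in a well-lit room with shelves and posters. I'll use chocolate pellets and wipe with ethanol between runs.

People will ask about practice effects, but your counterbalancing handles those. Notice instead that two processes can yield the same observation, so suppressing one may barely change it. Cell biologists meet this with annexin A2, which two proteases trim to almost the same size: block one and the trimmed band persists.

Here, remembering the place and recognizing the arm both yield a correct choice. Ethanol leaves scratches and seams, which impaired rats can probably exploit. You may see little or no drop despite a real impairment.

So include a rotated version from the outset. Use a cross maze with one arm blocked, and turn it 90° or 180° between sample and choice, with angle and direction unpredictable. Keep the start at the same spot in the room, and score by room location. Run at least four drug-free rotation sessions before comparing ligand and vehicle on both versions.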